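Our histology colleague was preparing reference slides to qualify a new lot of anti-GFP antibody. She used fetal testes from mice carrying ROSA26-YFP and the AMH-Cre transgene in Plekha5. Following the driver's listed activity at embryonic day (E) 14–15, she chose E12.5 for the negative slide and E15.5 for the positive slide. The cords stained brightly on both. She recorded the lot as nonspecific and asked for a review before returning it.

Keep the lot, and retest it with Cre-negative littermates as the negative tissue. This driver can activate the reporter in essentially all Sertoli cells by E12.5, so her staining may be real. A floxed target's protein can persist about a day longer, and published deletion dates establish only that recombination has happened by then. If she needs a slide from before onset, she must sample earlier, starting with PCR-sexed E11.5 embryos, which are not guaranteed negative. Timing reports are mixed across labs, so she should check both stages in her own colony.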